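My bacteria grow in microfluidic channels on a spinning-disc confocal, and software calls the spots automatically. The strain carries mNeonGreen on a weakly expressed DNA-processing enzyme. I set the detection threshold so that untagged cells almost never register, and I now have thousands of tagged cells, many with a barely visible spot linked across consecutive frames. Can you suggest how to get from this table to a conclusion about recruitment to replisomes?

Your threshold rejects autofluorescence and noise, but it has never been challenged with unbound mNeonGreen. Sparse free fluorophore can pass a persistence test in something like three cells in ten, at plausible fork positions. Counting more cells will not remove that bias. Findings differ between setups, and yours may do better, so check directly.

Load neighbouring channels with a strain expressing only mNeonGreen from the enzyme's own promoter and translation signals. Confirm similar brightness and growth, freeze the software settings, and tabulate stable and short-lived tracks separately over independent runs.

Call the stable-positive fractions f for the fusion and b for free mNeonGreen. Proceed only if f − b clearly exceeds variation between runs. If the two sources of spots are independent, (f − b)/(1 − b) approximates the specific fraction.

Then load washed stationary-phase cells, perfuse salts, and confirm that they do not elongate. Recruitment to replisomes requires the excess to vanish here.

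Also run replisome fusions of known stoichiometry through the pipeline. The smallest copy number distinguishable from background is the limit to quote with any negative finding.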